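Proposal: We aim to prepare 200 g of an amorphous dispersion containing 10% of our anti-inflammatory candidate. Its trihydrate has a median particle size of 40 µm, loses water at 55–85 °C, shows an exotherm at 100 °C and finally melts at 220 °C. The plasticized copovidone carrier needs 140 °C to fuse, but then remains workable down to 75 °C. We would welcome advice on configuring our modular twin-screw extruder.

Review: Your figures put two changes in the drug below the temperature at which the carrier first flows. A fleeting intermediate is useful only if something can take it up before it settles, and warming everything together may let it come and go too soon.

The exotherm suggests that dehydration leaves a disordered solid, which recrystallizes at 100 °C. A preblend would then present the melt with stubborn anhydrous crystals, and you might reject a suitable carrier. This probably explains why preblending fails with carbamazepine dihydrate, but for your compound it is only a suspicion.

I would melt the carrier first, cool it, and add the hydrate separately. Use two upstream kneading blocks at 140 °C, then bring the measured melt temperature to about 80 °C, watching torque. Side-feed the fully hydrated drug directly ahead of a 90° kneading block, and stay below recrystallization through to the die. Include anhydrous drug at identical settings. If the disorder is being captured, the trihydrate product should show fewer crystals under polarized light.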